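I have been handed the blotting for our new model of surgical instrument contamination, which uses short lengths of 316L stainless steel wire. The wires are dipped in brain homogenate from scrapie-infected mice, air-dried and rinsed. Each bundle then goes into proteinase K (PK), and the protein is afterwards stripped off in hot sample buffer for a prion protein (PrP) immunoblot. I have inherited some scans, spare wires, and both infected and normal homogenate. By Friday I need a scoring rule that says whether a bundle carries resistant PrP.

These lanes come from protein that met the enzyme while still stuck to metal. That matters, because my instinct is to look for the drop from about 25–35 to 19–30 kDa, and I learned that on homogenates. PrP dried onto steel can survive PK as fainter bands at the starting positions. If I insist on a 6–8 kDa drop, I could score contaminated wires as clean.

So what would distinguish survival from a digest that never worked? I need wires coated with normal brain. If they clear, sticking to steel is not enough to protect ordinary PrP.

Here is what I will do.

1. I will coat, dry and rinse infected and normal wires identically.
2. I will set up both wire sets and both free homogenates, each with and without PK.
3. I will begin at 25 µg/mL PK, shaking for 30 minutes at 37°C.
4. I will add reducing sample buffer straight into each tube to keep any released fragments, then heat for 10 minutes at 95°C.
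5. Handling the liquid as infectious, I will load extract from equal amounts of wire, probe with a core antibody and read both size regions.

Before scoring, I need clear PrP signal from both undigested wire sets, none from digested normal wires or normal homogenate, and a shifted core from digested infected homogenate. If normal wires keep signal, I will titrate PK until they lose it.

My rule is then that PrP persisting on infected wires is resistant, whether or not it moves. I expect fading and will set no intensity ratio.

The evidence for unshifted survival is narrow and comes from beads, so my first run must establish what wires do. An N-terminal antibody could show whether the survivor is really full-length. Any claim that blank wires are noninfectious would need a bioassay.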